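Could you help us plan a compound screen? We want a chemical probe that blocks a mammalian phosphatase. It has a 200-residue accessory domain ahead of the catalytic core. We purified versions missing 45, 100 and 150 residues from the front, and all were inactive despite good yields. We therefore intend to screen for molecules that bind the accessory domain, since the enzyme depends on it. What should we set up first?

Start by purifying the core with the accessory domain entirely removed, because that dependence is still untested. Your three proteins each carry an incomplete domain that might jam the enzyme, and a shorter protein could regain activity.

Choose several start sites in the predicted linker. Compare rates at equal molarity with full-length enzyme and a catalytically dead control, then repeat with independent preparations.

If the core works, even at a reduced rate, your rationale for the screen is weakened, so screen against full-length enzyme activity instead. If the core is folded but consistently inactive, your proposed target is better justified.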